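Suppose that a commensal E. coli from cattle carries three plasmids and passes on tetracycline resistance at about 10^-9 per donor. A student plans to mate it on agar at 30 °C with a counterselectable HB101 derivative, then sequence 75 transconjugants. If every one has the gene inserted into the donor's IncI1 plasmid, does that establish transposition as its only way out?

Consider what the 75 observations share: each is an exceptional survivor of selection, collected in the same genetic background. When transfer is this scarce, the survivors may be products of several different rearrangements, and the mixture recovered can change with the receiving strain. Further sampling in that strain simply measures its mixture more precisely.

The student could therefore call transposition exclusive while missing fusions that another recipient would reveal. For this donor, that is only a suspicion. The mechanism of this recipient effect is unknown, and findings across labs are mixed. HB101's recA mutation offers no assurance, however, since two recA⁻ recipients can disagree.

The proposed result would support transposition as one route. To check whether the recipient is concealing others, allocate 25 colonies each to HB101, DH5α and a non-K-12 laboratory strain, all counterselectable. Draw them from four independent donor cultures, each mated with all three. Type the gene and every replicon, compare plasmid structures with the donor's, and keep the tallies apart. If they disagree, add another recipient.

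Finally, transform representative products into a single plasmid-free host and re-mate into both a common recipient and the original one. Transfer far above 10^-9 would suggest that the slow step was forming the product, which then conjugates readily.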